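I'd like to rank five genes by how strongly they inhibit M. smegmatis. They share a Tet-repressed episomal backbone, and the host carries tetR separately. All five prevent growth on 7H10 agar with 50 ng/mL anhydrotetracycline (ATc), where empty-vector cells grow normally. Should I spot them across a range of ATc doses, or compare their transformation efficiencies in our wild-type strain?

Toxicity from ATc itself is the obvious worry, but your empty-vector cells answer it. A subtler issue arises whenever a test has a ceiling, because anything needing a stronger push gets recorded as inert. ATc can leave some TetR repression in place, so a screen of unknown genes should include transformation into repressor-free cells, where overlooked inhibitors give very few colonies.

To be overlooked, though, a gene must fail to reach its inhibitory level on induction. All five of yours reach it by 50 ng/mL. In the wild type they would probably all give next to no colonies, leaving you nothing to rank.

Use the dose series. Spot tenfold dilutions on, say, 0, 2, 5, 10, 25 and 50 ng/mL, with empty vector on each plate, and order the constructs by the lowest dose that reproducibly inhibits growth.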